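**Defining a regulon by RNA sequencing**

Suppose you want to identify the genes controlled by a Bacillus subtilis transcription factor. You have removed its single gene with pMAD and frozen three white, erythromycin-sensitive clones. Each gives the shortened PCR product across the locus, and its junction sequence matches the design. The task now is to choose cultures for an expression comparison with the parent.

All this evidence concerns the native locus or the vector. A gene copy acquired elsewhere during construction would go unseen and, if expressed, could hide the regulon. Such copies have been observed, though their frequency is unknown. Before harvesting RNA, test each clone by PCR with two gene-specific primers wholly inside the deleted sequence. Include parental DNA and a no-template control, and amplify an unrelated locus from each clone. Compare the parent only with clones that lack the internal product, have working controls and test negative for the backbone by PCR.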